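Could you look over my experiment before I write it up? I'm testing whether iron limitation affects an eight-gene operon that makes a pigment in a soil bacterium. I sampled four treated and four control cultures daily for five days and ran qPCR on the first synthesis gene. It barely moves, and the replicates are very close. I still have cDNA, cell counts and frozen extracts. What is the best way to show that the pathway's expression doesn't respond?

Assay the other seven genes at every time point, and measure pigment per cell from your extracts. Your null concerns one gene. Its neighbors could rise or fall despite sharing a transcript, and close replicates show only precision.

Normalize each gene to stable references, then plot control minus treated ΔCq over time, with confidence intervals, beside the pigment. Test disagreement through gene-by-treatment interactions, and avoid averaging genes. Claim no response only if every gene's interval excludes a meaningful change. Until then, name the gene you tested and say the others may differ.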